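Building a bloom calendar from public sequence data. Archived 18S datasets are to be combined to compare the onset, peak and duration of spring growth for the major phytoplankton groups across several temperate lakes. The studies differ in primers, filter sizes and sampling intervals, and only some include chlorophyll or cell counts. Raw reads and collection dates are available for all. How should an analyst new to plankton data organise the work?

Analyse each study separately, then combine the timing estimates, because primers and filters make read proportions incomparable between studies.

1. Tabulate lake, date, depth, primers, size fraction and supporting measurements. Keep lake-years sampled at least fortnightly from before the bloom through its decline, using sparser series only as supporting evidence.
2. Trim primers with cutadapt, run DADA2 per sequencing run, and classify everything against one PR2 release.
3. Remove animals, fungi and other heterotrophs, then aggregate into broad groups. Check chrysophytes, dinoflagellates and cryptophytes at genus level, since each includes colourless members. For cryptophytes, dropping the heterotrophs Goniomonas and CRY1 may not be enough, as other colourless cells can apparently be assigned to photosynthetic genera and distort bloom dates. Take their timing from counts of chloroplast-bearing cells where available. Otherwise, label the curve "cryptophyte reads, pigmented and colourless combined".
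4. Plot each group's share of phytoplankton reads against date, keeping size fractions separate.
5. Fix your definitions. For example, onset is when a group rises halfway from baseline to peak, and duration is the time spent above that level. Report the bracketing sampling dates as uncertainty, and test other thresholds.
6. Check group timing against counts, ideally as biovolume, and overall bloom timing against chlorophyll. Without these, report peaks in relative abundance, since a share can rise without growth.
7. Compare lakes by calendar date and by days since ice-out or stratification, noting where lake and method are confounded.

Take the best-sampled study with cell counts through every step first, to learn how far the reads can be trusted.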